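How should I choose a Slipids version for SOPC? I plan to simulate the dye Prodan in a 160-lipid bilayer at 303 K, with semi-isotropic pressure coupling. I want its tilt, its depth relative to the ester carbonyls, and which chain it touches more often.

Best answer: Your landmarks border the headgroup and glycerol region, which was retuned between versions. Tuning one stretch of a molecule can bend the next out of shape, while overall scores let the gain conceal the loss.

In POPC, the 2020 update improves that region but makes the sn-1 order error about fourfold larger and brings the esters level, probably through altered backbone conformations. Area per lipid stays put. SOPC shares the backbone, so I'd suspect the same, which could blur a real chain preference.

Make the original your starting choice, and test both versions without dye, with 1.4 nm cutoffs. Compare each chain with available NMR order parameters, and inspect sn-1 C2 and C3 for spurious gaps above 0.02 between hydrogens on one carbon. Look for the structurally expected deeper sn-1 ester, beyond block-averaged uncertainty. Use whichever version does better there, and repeat the key Prodan run with the other.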